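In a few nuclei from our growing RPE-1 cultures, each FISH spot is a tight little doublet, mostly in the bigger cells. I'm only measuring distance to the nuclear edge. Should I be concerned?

No, that's what you'd expect in a growing culture. The doublets are almost certainly sister chromatids: once a locus has replicated, its two copies can sit far enough apart to resolve. Cells in late S and G2 are bigger, which fits what you're seeing.

Count each doublet as one locus and measure from its midpoint to the nuclear edge, using the same rule throughout. Keep those nuclei in, and if spot detection is automated, check that it isn't counting each pair twice.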